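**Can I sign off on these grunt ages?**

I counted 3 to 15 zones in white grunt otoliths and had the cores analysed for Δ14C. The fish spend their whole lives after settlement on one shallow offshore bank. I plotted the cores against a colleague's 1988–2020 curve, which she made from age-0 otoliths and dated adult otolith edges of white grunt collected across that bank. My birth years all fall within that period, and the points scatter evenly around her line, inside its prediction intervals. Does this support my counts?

**Best answer**

The usual approach is to accept ages when cores follow an existing curve, and its weakness is that the curve may sit at a different level from local fish. That can happen with a coral series, however tight its fit. If the coral reads high during the decline, cores that match it have been aged too young.

Your colleague's curve, though, comes from known-age otoliths of your species, from the bank where your fish grew up, over the years you need. It already measures what those fish record, so use it as it stands and read the agreement as support.

Finish with the routine bias check. Date each core as capture year − zone count + spawning time as a fraction of the year + half the period sampled, in years. Sum the squared residuals from her line, then repeat after adding and subtracting one, two and three years from every age. If the unshifted ages give the smallest sum, report them as supported through age 15. Mention any near tie, since a one-year bias can be hard to exclude.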